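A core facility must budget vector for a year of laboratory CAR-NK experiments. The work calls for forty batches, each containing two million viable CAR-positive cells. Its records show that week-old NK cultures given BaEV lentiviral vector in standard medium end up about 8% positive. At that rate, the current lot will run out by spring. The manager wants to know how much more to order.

Remeasure the yield in medium thickened to 3 cP before calculating the order. The reason follows from how a positive cell arises.

Suppose a vector volume V contains P particles per unit volume and meets N cells. If each particle succeeds with probability p, the mean number of successes per cell is m = pPV/N. For independent events in identical cells, the positive fraction is f = 1 − exp(−m).

Budgeting from the records treats p as fixed. Yet p depends on the medium, and the usual 0.8 cP is well below the optimum. At 3 cP, expect roughly five times the CAR-positive fraction from a low baseline. Longer contact with receptors is a possible but unproven explanation. Increasing V instead tends to deliver less than this ideal model predicts.

1. Titre the lot on NK cells, because HEK293T cells understate BaEV activity.
2. Prepare 3% methylcellulose, roughly 56 kDa, in basal medium. Time water and 0.1–0.8% dilutions in a capillary viscometer at 37°C. Viscosity is η ≈ 0.69 × sample time / water time.
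3. From the two dilutions bracketing 3 cP, calculate c = c₁ + (c₂ − c₁) × ln(3/η₁) / ln(η₂/η₁). Higher viscosities give back some of the gain.
4. With c in percent, include 200c/3 µL of stock in each 200 µL well, alongside 100,000 cells, vector and 100 U/mL IL-2. Budget nothing for enhancers, which offer no extra gain.
5. Wash with warm medium at 24 hours and resume culture.
6. Run plain medium and neighbouring viscosities on the same donors, with descending vector doses to expose saturation.
7. On day nine, once pseudotransduction has faded, count viable positives per well, Y, and verify killing.

The year requires 40 × 2,000,000 × V/Y of vector. Subtract existing stock and allow for donor variation. Support comes only from small cultures, so confirm Y in the production vessel before ordering.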